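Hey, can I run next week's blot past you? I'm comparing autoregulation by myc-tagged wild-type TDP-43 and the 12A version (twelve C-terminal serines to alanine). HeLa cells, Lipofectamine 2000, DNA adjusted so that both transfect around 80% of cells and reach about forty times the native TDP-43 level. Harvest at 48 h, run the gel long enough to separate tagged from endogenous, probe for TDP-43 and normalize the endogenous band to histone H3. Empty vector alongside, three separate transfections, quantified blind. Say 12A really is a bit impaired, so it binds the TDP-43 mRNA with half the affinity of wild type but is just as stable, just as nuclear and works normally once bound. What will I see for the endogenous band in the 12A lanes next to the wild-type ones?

The number that worries me is the fortyfold expression. Autoregulation operates around native TDP-43 concentrations, so you are far beyond its responsive range. With half the affinity, 12A behaves like wild type at twenty times native, which still nearly saturates repression. In a rough binding model with half-maximal repression at native levels, endogenous synthesis falls to about 5% of normal with wild type and 10% with 12A.

That difference then sits on a large shared floor. The untransfected fifth of your cells contributes about 20% of the control signal, bringing those figures to roughly 24% and 28%. Protein made before repression began also lingers. If a quarter remains at 48 hours, the bands become roughly 43% and 46%, a gap too small for a blot to resolve.

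You will most likely see the endogenous band reduced about equally in both sets of lanes, perhaps to a quarter to a half of empty vector, even though 12A is impaired. A match therefore wouldn't show normal autoregulation. Instead, titrate expression from below native to a few times native, ideally in inducible single-copy lines, since diluting plasmid leaves expression uneven between cells. Plot endogenous mRNA against tagged protein and look for a roughly twofold rightward shift with 12A.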